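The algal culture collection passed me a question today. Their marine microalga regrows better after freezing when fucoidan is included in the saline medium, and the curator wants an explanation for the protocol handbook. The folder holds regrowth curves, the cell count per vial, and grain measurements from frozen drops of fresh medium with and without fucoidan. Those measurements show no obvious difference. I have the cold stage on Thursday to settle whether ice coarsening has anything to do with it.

I should test fucoidan plus algae against algae alone, and rerun the two cell-free samples beside them. The folder only tells me what fucoidan does by itself. An additive can look inert that way and still slow recrystallization among cells, which is the condition that matters in a vial.

First I'll wash the algae and split one suspension, so both halves have the same density. One half gets the protective dose of fucoidan, and the other gets an equal volume of medium. That second half tells me how much the algae obstruct ice on their own. I'll bracket the vial density, but the vial density itself matters most, because an effect seen only in thicker suspensions says little about the stored cultures.

For each sample, I'll release 6 μL from roughly 1.5 m onto a slide chilled to −78 °C, then allow 20 minutes at −8 °C. Averaging the ten biggest crystals per field under polarized light gives G. I need three independent cultures at minimum.

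Then come two ratios, G(fucoidan + algae)/G(algae) and G(fucoidan)/G(medium). To call the inhibition cell-dependent, I need the former clearly under one and under the latter. I'll run a two-way analysis of variance on log G and examine the interaction.

As a cross-check, all four mixtures get sucrose to 60% by weight. I'll quickly freeze 6 μL of each between slides, hold at −8 °C, and take a picture every two minutes for 50 minutes to see whether the combination coarsens more slowly.

I shouldn't count on a positive, since the precedent is slight and isn't from algae. If only the combination works, the handbook can say that fucoidan inhibits recrystallization with cells present and that this might aid survival. If it fails at vial density too, I can tell the curator with much more confidence to look elsewhere.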